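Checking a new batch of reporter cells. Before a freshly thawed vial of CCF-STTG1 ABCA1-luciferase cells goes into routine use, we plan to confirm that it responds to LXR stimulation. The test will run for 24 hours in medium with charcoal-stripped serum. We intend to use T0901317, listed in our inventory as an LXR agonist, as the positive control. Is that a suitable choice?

Yes. Labels can mislead with ligands such as BE1218, a published inverse agonist that partially activates this reporter while its analogues GSK2033 and SR9238 suppress it. T0901317, however, reliably activates it in exactly these cells and this medium, so it needs no reclassification.

1. Treat triplicate wells with T0901317 at the usual maximally effective concentration, to show the full response.
2. Include matched solvent wells, to define the baseline.
3. Read luminescence at 24 hours and divide the treated mean by the solvent mean, to obtain fold induction.
4. Release the batch if induction meets the lab's normal acceptance range.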